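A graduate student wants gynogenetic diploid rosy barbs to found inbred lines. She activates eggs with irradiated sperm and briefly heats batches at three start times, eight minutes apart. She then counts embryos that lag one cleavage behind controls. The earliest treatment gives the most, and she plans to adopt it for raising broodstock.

**What would a quick verdict get wrong?** It would equate doubling with health. In zebrafish, later health depends on the stage heated, and stall counts cannot predict it.

**Which stage should she try?** She should try the gap between pronuclear fusion and first prophase. Zebrafish tolerate this roughly two-minute interval best, and her spacing could skip it.

**Can she borrow the zebrafish time of 18 minutes at 28 °C?** No, the window is untested in barbs. She should locate fusion by staining, heat at two-minute steps around it, and compare healthy diploid larvae per treated egg.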